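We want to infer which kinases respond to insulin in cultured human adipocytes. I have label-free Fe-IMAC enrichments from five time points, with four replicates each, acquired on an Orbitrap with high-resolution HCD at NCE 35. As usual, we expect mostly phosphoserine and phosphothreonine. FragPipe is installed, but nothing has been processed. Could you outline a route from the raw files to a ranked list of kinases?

Kinase scores depend on substrate coverage, so begin by having MSFragger search phosphate only as labile mass offsets. At NCE 35 most phosphates dissociate, and a variable modification predicts fragments that are largely missing. Expect offsets alone to match roughly 15% more spectra than a hybrid of both settings. That advantage shrinks to a few percent with TMT and disappears near NCE 25.

1. Delete variable phosphorylation. In labile mode, enter 0, 79.96633, 159.93266 and 239.89899 on S, T and Y, which also covers doubly and triply phosphorylated peptides.
2. Enable delta mass localization and neutral loss removal. Set the fragment remainder to −18.01056, leaving diagnostic and peptide remainder ions empty.
3. Report shifts as variable modifications, run Percolator and filter to 1% FDR.
4. Localize with PTMProphet in lability mode, omitting the phosphoric acid neutral loss.
5. Quantify confidently localized sites, normalize, calculate changes from baseline and rank kinases by substrate enrichment.

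Report the substrate count behind each kinase, since many extra spectra will repeat peptides you already have.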